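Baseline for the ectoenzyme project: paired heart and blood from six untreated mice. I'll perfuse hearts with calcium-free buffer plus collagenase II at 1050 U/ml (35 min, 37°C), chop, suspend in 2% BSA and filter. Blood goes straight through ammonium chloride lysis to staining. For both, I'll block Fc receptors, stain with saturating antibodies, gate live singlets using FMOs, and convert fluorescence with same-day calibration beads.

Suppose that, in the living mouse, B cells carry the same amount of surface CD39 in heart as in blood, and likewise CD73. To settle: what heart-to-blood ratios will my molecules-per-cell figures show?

If these figures came out wrong despite clean controls, the likeliest culprit would be the step that only one sample undergoes. Heart cells spend 35 minutes in warm collagenase, while blood cells do not. Beads calibrate fluorescence, FMOs place gates and saturating antibody fills the available sites, but none reveals an epitope lost before staining.

Collagenase II is a crude preparation containing clostripain and other proteases, and 1050 U/ml is a substantial dose. Cleavage could therefore depress the heart values. To give a ratio of 0.7, however, it would have to remove nearly a third of the epitopes. CD39 has a compact, disulfide-stabilised ectodomain anchored at both ends, and CD73 is a folded, glycosylated dimer. Both are routinely stained after collagenase digestion. CD73 could also be released at its GPI anchor, but that requires an appropriate phospholipase or shedding activity, which cannot be assumed to be substantial. The exposure is fairly short, and calcium-free buffer tends to restrain the enzyme mixture. Major loss is therefore possible with a particular lot or antibody clone, but is not the likeliest outcome.

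A second possibility is that cardiac debris and autofluorescence inflate the heart signal. This would matter mainly for CD73, which is low or absent on many mouse B cells. Live, singlet, lineage-gated lymphocytes have little autofluorescence, and subtracting each tissue's own FMO background should leave only a small error, provided that the same B-cell population is compared.

The expected heart-to-blood ratios are about 1 for CD39 and about 1 for CD73, with a rough allowance of 20% for ordinary measurement variation. Any digestion bias would most likely push them below 1. A blood aliquot given the same collagenase exposure would check this cheaply before a shortfall was interpreted as biology.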